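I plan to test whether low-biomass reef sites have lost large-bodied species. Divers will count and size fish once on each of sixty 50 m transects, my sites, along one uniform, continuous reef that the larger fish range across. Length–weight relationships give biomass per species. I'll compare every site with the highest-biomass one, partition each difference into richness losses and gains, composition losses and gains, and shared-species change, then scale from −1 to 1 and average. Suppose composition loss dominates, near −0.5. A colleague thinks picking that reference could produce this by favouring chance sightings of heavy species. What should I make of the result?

The comparison assumes that the reference differs from the other transects in which fish live there. On a uniform reef that the large fish range across, it differs mainly in which fish were passing during one count, and you have picked the most extreme of sixty such moments.

That effect is easily large enough. As a rough illustration, a transect might hold 10 kg of small residents, while one passing grouper or a few big parrotfish add another 10 to 20 kg. The winning transect will very probably include such an encounter. Those species then have far more biomass than the average reference species, so wherever they go unrecorded, the partition assigns most of their weight to composition loss.

You might expect chance gains at other sites to cancel this, but any transect with a big enough gain would itself have become the reference. Averaging doesn't help either, because all 59 comparisons reuse the same lucky count, and scaling bounds the values without centring them on zero. A value near −0.5 could therefore arise with every transect sampling an identical community.

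I think your colleague is right, and I would read the result as chance encounters with mobile, heavy fish, giving no evidence that any site has lost them. To see what chance produces, repeatedly reassign the observed fish among transects, keeping sizes and schools intact, and rerun the whole analysis, choosing the reference afresh each time. I expect your value to fall within that distribution. If you can resurvey, choose the reference from one set of visits and calculate the partition from another, where the composition term should shrink sharply. Testing real loss would require repeated counts at sites separated by more than these fishes' ranges, ideally with a reference chosen independently of biomass, such as a protected reef.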